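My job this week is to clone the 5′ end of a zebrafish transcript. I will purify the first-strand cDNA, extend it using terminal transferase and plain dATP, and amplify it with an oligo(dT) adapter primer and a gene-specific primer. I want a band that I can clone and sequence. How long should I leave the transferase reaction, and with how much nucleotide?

I should use the supplier's usual short reaction, typically 0.2 mM dATP for about 20 minutes at 37 °C, followed by heat inactivation. Time and nucleotide balance become a worry when this enzyme puts bulky dye-dUTP into fixed cells to count breaks. Then extra signals might be background, and I would pick conditions by the increase over undamaged cells. My tube holds purified cDNA and unlabelled dATP, and I only need a tail that a primer can bind. I'll do the standard tailing and go straight to PCR.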